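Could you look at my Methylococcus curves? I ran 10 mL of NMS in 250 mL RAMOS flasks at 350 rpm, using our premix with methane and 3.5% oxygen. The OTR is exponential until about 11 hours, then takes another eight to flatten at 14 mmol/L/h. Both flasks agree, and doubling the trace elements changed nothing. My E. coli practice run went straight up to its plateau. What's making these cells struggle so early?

Your cells are probably fine and are running short of dissolved gas. A flask that transfers roughly 80 mmol/L/h on air manages only a sixth of that on 3.5% oxygen, which is about your plateau.

A bend lasting hours is expected with so little oxygen. On air, the headspace barely changes, and E. coli respires at full speed until nearly all the dissolved oxygen is gone, giving a sharp corner. With your premix, the same uptake removes six times the share of headspace oxygen. It dips during each valve closure and drifts down as respiration rises, weakening the driving force for transfer and probably helping to round the curve. Look for both in the raw oxygen trace. The cells' oxygen affinity may contribute too, since your medium holds only about 35 µM at saturation.

I'd consider these causes, in order:

1. Oxygen supply is limiting. Dropping to 5 mL should extend exponential growth and raise the plateau, though evaporation will matter more. A premix with more oxygen would also help, but have your supplier confirm that it is nonflammable, and don't blend in air yourself.

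2. Methane is limiting. The cells use about 1.5 oxygen per methane, so this becomes my first choice if the cylinder label shows less than roughly 3% methane. A smaller fill helps here too.

3. The medium is adding to the slowdown. NMS is weakly buffered, and its usual 1 g/L of potassium nitrate supports only a little over 1 g/L of dry biomass. Check the final pH and nitrate, then strengthen the buffer if you're far from pH 6.8, or add nitrate if it's gone.

The quickest test is to run 5, 10 and 20 mL in duplicate from one inoculum. With gas limitation, the curves will overlap at first, then the larger fills will bend earlier and plateau lower. Expect rounding even at 5 mL. If they all bend at the same OTR, look to the medium.

If you have to keep this premix, take growth rates from before 11 hours, where log OTR is straight, and harvest there when you need unrestricted cells. A smaller inoculum will buy you more doublings before the bend.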